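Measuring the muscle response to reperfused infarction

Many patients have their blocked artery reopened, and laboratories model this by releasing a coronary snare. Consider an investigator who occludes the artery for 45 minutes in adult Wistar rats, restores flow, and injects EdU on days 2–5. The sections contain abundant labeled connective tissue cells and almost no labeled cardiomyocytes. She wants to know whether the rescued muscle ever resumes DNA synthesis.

A pulse of EdU records only the cells copying DNA during the short time it is available. These sections therefore confirm delivery but say nothing about later weeks. After permanent ligation in adult male FVB/NJ mice, cardiomyocyte labeling crests near days 12–15, reaching roughly 0.5% of nuclei at the border and 2% inside the infarct. First-week values are around tenfold lower, or lower still.

Those dates are approximate and cannot be assumed for reperfused rats. The investigator should cover three weeks with staggered four-day injection windows, one per group, holding the dose and the interval to harvest fixed. Shams establish the background.

She should identify muscle nuclei with an intronic Tnnt2 RNAscope probe before developing EdU, since cytoplasmic stains invite confusion with neighboring cells. For each animal and zone, the index is 100 × double-positive nuclei / probe-positive nuclei. Relative counting error is about 1/√k for k positives, so thousands of nuclei are needed. The window with the highest index becomes the working schedule, although labeling alone never proves division.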